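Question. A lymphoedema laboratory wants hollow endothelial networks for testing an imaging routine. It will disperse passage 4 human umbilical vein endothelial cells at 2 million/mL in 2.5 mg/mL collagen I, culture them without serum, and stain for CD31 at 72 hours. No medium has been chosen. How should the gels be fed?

Model answer. Primary cells lose vigour with prolonged culture, but passage 4 is early enough to dismiss that concern.

Reaching for a standard recipe raises a subtler issue, since conditions that suit one candidate can handicap another. A DMSO-rich solvent chosen to dissolve iridium photocatalysts, for example, hastens the breakdown of a deazaflavin catalyst and understates its activity. Likewise, the standard endothelial factors give dermal lymphatic cells mostly cords unless forskolin, IBMX, SB239063 and tubacin are supplied from the outset.

That penalty requires cells unlike those the recipe serves. Whatever the laboratory studies, umbilical vein cells are blood endothelial cells, for which it works.

Use the ordinary formulation: Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α. Feed once the gels have polymerized, and fix at 72 hours.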